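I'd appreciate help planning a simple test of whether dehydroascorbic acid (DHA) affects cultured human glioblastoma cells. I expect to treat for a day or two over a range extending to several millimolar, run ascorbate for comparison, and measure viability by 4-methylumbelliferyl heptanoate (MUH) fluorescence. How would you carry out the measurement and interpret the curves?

Above all, follow MUH with sulforhodamine B (SRB) staining of the same wells. With 4 mM DHA for 24 hours, expect almost unchanged fluorescence even when SRB shows attached protein reduced by as much as about half. The assays agree for the far more toxic ascorbate, so that comparison won't expose the problem.

Why does MUH miss it? The cause is unknown. The remaining cells might each have more esterase activity, or the signal might reach a plateau. You don't need to settle that, because the plan is the same either way.

Wash with phosphate-buffered saline (PBS), give the cells an hour at 37 °C with 100 µg/mL MUH in medium without serum or phenol red, and read at 460 nm. Follow immediately with two cold PBS washes, 30 minutes of fixation in 10% trichloroacetic acid at 4 °C, and routine SRB staining.

Plot both as percentages of their untreated controls, paying most attention to the top dose. Where SRB falls beyond replicate scatter and MUH stays level, show both curves and report that DHA reduces attached cell protein.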